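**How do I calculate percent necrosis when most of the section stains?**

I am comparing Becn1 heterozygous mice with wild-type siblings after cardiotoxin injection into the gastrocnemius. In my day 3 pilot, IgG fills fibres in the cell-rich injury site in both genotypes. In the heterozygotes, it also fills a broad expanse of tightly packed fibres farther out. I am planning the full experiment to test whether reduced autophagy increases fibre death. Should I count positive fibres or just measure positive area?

**Best answer**

Split the positive fibres by appearance before calculating anything. Those with normal size and shape, peripheral nuclei and no surrounding infiltrate should be scored as leaky. They became permeable but may well survive. Both of your proposed measures would treat them as dead, potentially adding tens of percentage points to just one genotype.

Here is how to run the full experiment.

1. Plan harvests on day 3 and around day 6, and include uninjured muscle from both genotypes.
2. Label IgG, laminin and nuclei. Use neighbouring sections for H&E, embryonic myosin and dystrophin. Choose non-mouse primaries, since an anti-mouse secondary will also detect the IgG inside fibres.
3. Scan from edge to edge so that you capture the outer expanse.
4. Define positivity and normal size within each genotype from its controls. Otherwise, naturally smaller fibres could look shrunken.
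5. With genotypes hidden, mark fibres as leaky (described above), necrotic (positive, surrounded or invaded by cells, and usually small or irregular) or undamaged (negative and normal). Record regenerating and ambiguous fibres separately.
6. Work out 100 × necrotic / all fibres and 100 × leaky / all fibres for each animal.
7. Give the infiltrated area and the necrotic fibres per unit of that area. A raised density can accompany leakiness and may mean extra death or delayed clearance.
8. Find the matching outer region on day 6. If its fibres lived, expect full size, no IgG, peripheral nuclei and sarcolemmal dystrophin, possibly fainter than usual. If they died, expect small replacements with central nuclei and embryonic myosin. IgG disappears either way.

An earlier IgG measurement will not settle their fate. Neither will cytoplasmic dystrophin or nNOS, which appear in both classes.

This approach rests on limited work in a different autophagy mutant, with survival inferred from separate animals and no known mechanism, so your later harvest is a real test.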